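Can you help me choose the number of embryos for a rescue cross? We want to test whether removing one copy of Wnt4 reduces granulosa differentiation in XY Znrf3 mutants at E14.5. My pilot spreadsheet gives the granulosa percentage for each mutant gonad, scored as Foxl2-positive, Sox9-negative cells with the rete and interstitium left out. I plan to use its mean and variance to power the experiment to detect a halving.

Revisit the pilot first, because it probably includes feminised supporting-like cells, which expand in these mutants and apparently extend beyond the rete. Losing them could masquerade as reduced granulosa differentiation. Stain spare sections with Pax8 added, thresholding at negative-control background because the Foxl2-rich ones are dimmest. Recalculate the mean and variance using Foxl2-positive cells lacking both Sox9 and Pax8, run the power calculation under both definitions, and budget for the larger sample. This staining is unvalidated and no known marker cleanly separates these types, so treat either count as provisional until single-cell RNA sequencing of individual gonads confirms it.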